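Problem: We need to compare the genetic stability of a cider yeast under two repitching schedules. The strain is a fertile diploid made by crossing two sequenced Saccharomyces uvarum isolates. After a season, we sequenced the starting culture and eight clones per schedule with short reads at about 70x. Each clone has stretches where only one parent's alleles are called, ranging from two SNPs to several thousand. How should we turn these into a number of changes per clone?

Count only stretches with at least ten consecutive SNPs homozygous for the same parent, and test that cutoff against spores from your own clones.

Real loss of heterozygosity is rare, so occasional miscalls among tens of thousands of markers can inflate the total. Adjacent SNPs share reads and can be miscalled together, which makes runs of two or three especially doubtful. This can happen even at 70x with unique mapping and indel realignment.

1. Keep markers that are heterozygous in the starting culture and callable in every clone.
2. Find the homozygous runs and inspect their depth for deletions or chromosome loss. Normal depth does not prove that the genotype is right.
3. Apply the ten-SNP minimum before merging nearby runs. List shorter runs as unconfirmed, give them no mechanism, and omit them from counts and rates. Filter on SNP number, since dense markers can support a physically short tract.
4. Sporulate several clones and sequence all four spores of one tetrad from each. Haploids are easier to genotype. A real tract segregates 4:0, whereas 2:2, or an occasional 3:1 from meiotic conversion, means the clone was still heterozygous.
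5. Group tested tracts by SNP count and divide the number contradicted by the number tested. Choose the smallest cutoff at and above which none fails. With no failures among n independent tracts, the 95% upper error bound is about 3/n.
6. Use that cutoff for all comparably sequenced clones, including any without four viable spores. Report short tracts separately if spores or Sanger sequencing confirm them.
7. Show how the comparison between schedules changes with the cutoff.

The totals will be conservative, because some real short tracts are excluded. Ten rests on limited evidence from one hybrid and an older caller, so the spore check matters in your species. Repeat it if depth, marker density or sequencing technology changes.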